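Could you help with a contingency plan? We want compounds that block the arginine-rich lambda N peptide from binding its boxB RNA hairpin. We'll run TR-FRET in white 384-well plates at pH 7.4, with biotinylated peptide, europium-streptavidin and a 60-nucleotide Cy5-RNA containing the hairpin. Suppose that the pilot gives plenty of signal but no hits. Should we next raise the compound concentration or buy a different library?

Your small peptide will be reporting from the surface of a much larger protein. An appendage can give a molecule behaviour that it never has alone. In yeast, a foreign tail can let a protein rescue a defect that the normal protein cannot, for unknown reasons, and a detection tag can reproduce that misleading rescue.

Here the appendage is biotin-streptavidin, and the acquired behaviour could be association with RNA outside the proper site. Good inhibitors would leave that signal standing, and you might discard a useful library.

This is only a suspicion for N and boxB. With Tat and TAR, however, streptavidin on either partner gives bright, largely nonspecific signal, possibly through clustering, while FLAG detection with short RNA gives less light but responds to competition.

So first try unlabelled wild-type peptide and RNA, which should compete, and nonbinding mutants, which shouldn't. Also substitute a labelled boxB loop mutant and a tagged arginine-substituted peptide. Each should bring the 665/615 nm ratio toward the no-peptide value. If these tests fail, try N-terminally FLAG-tagged peptide and a minimal Cy5 hairpin, starting at 50 nM each, with 2.5 nM europium anti-FLAG. Repeat the tests, then rerun your existing library in whichever format passes.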